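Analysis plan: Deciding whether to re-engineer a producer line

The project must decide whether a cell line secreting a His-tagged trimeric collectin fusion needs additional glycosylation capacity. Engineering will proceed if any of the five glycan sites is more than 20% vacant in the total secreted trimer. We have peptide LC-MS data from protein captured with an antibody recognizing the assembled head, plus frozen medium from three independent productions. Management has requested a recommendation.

An antibody that recognizes a folded structure captures a subpopulation whose glycans can differ anywhere on the molecule. Occupancy may read around 20 percentage points or more too high, even far from the head, enough to make us wrongly cancel the engineering. The decision will therefore rest on tag-purified trimer.

We will divide each production between antibody and nickel capture. The nickel eluate will undergo size exclusion to remove monomers and dimers, followed by a native gel to verify size, though this cannot establish folding.

Both portions will receive identical digestion and LC-MS. Vacancy will be the unglycosylated signal divided by the combined glycosylated and unglycosylated signals. Route differences will be judged against production variation separately for each site, and all values will carry route labels.

We will recommend engineering if any site exceeds 20% vacancy in tag-purified trimer, and collect more productions if results straddle that threshold. Existing data will receive no fixed adjustment, because the bias is sparsely documented and its size and direction may differ for our antibody.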